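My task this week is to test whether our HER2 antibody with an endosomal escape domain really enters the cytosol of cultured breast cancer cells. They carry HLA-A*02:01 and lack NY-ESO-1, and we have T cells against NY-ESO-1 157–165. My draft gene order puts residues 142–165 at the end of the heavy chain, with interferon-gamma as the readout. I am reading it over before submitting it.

Stopping at 165 would be my mistake. That leaves the epitope's final anchor exposed, so the fusion could load HLA from outside and fake delivery. I will order 142–178 and 142–180 instead. Their native tails of 13 and 15 residues should block surface loading and still be removed by the proteasome, whereas six or fewer probably would not be removed. Those lengths are established for only one other epitope, so I will require activation after 18 hours of loading at 37 °C and none after 3 hours at 4 °C.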